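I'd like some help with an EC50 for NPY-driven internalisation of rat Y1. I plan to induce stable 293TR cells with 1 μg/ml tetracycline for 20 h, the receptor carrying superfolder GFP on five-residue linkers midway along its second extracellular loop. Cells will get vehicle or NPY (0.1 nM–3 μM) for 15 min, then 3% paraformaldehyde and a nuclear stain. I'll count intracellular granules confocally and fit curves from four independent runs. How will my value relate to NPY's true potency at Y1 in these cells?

The detail that matters is the position of your GFP. On the cytoplasmic C-terminal tail, it would be across the membrane from the ligand and unlikely to alter affinity much. The second extracellular loop, however, forms part of Y1's peptide-binding surface and carries the conserved disulphide to the top of helix 3. You would be inserting a roughly 27 kDa barrel, about 4 nm long, where a 36-residue peptide has to dock. Five-residue linkers are unlikely to keep it clear or preserve the loop's shape.

I would therefore expect weaker NPY binding, and possibly poor folding and surface delivery. Your EC50 will probably be higher than the true value, understating NPY's potency, or you may get too little internalisation to fit a curve even at 3 µM. The size of the shift can't be predicted. Receptor trapped inside the cell could also raise granule counts in the vehicle wells. Four runs won't reveal the bias, because they all use the same altered receptor.

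Move the GFP to the C-terminus, confirm that the receptor reaches the plasma membrane, and compare its NPY binding or Gi signalling with untagged Y1 at similar expression. Your induction, concentration range and 15 min exposure can then stay as they are. Any EC50 from the present construct would describe only that loop-insertion mutant.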